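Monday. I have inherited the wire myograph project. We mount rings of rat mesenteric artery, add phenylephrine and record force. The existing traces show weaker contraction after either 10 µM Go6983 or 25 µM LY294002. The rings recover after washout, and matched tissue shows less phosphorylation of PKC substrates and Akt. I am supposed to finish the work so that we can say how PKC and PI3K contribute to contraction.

Most people would first add more animals and then draw both kinases into the pathway. That would reproduce any error more precisely. Both drugs reportedly affect L-type calcium channels, and arterial contraction depends heavily on those channels. Each could inhibit its kinase, as the blots show, while lowering force by reducing calcium entry. Recovery after washout fits either account.

I will start by listing each drug's off-targets at our bath concentrations and marking the overlaps. My priority is then an unrelated inhibitor for each enzyme: wortmannin at up to 1 µM for PI3K, and a cell-permeant inhibitory peptide covering the relevant PKC isoforms. If rings are scarce, I will study one kinase properly.

Parallel rings will get nifedipine or diltiazem, to block the channel with two drug classes. I will titrate everything with and without phenylephrine, alongside vehicle controls. If force falls only at doses well above those that suppress phosphorylation, I will suspect another target.

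I also need activators alone. Contraction with PMA would address sufficiency without proving necessity, and PMA misses atypical PKCs. I will probe the receptor's canonical phospholipase C route too.

Any inhibitor that spares contraction must be shown to have worked throughout. Wortmannin decays, so I will replenish it and check phospho-Akt at the end. I will score the initial transient and sustained force separately, since a spared output would suggest that the receptor still signals.

A kinase counts as required only if independent perturbations agree. If wortmannin suppresses phospho-Akt but spares force, the LY294002 effect is probably off-target. With just one drug, I can write only that contraction is sensitive to it.

The channel explanation needs equal scrutiny. Blockers have off-targets at high doses, and relaxation by nifedipine cannot show how our kinase inhibitors act. It stays provisional until I measure calcium entry under both inhibitors and test channel knockdown. Either kinase may still prove necessary.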